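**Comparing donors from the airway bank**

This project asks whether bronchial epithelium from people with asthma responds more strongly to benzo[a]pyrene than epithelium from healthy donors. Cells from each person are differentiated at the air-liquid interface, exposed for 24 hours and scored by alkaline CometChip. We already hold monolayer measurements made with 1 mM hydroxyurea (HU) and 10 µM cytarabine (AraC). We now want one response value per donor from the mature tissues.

Reusing the monolayer conditions could make differences in inhibitor tolerance look like differences in benzo[a]pyrene susceptibility. After differentiation, that mixture itself raises DNA damage.

1. Reserve pilot inserts from every donor. Our starting point, 0.25 mM HU with 2.5 µM AraC, has little evidence behind it across donors.
2. Bracket it with basal HU/AraC pairs of 0/0, 0.125/1.25, 0.25/2.5, 0.5/5 and 1/10 (mM/µM). The range runs downward because these tissues tolerate less, despite dividing slowly.
3. Give each pair apical vehicle or 0.57 µg/cm² benzo[a]pyrene. Much smaller doses may give no signal even when repair is adequately blocked.
4. Adopt a common pair that reveals damage without driving any donor's controls beyond 20–30% tail DNA. Higher baselines leave little room for an increase.
5. Check lactate dehydrogenase release and barrier resistance, since dying cells also produce breaks.
6. Run all donors with and without that pair. Subtract each arm's own vehicle value, and compare the inhibitor-arm increases between groups, so that baseline differences are not counted as responses.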